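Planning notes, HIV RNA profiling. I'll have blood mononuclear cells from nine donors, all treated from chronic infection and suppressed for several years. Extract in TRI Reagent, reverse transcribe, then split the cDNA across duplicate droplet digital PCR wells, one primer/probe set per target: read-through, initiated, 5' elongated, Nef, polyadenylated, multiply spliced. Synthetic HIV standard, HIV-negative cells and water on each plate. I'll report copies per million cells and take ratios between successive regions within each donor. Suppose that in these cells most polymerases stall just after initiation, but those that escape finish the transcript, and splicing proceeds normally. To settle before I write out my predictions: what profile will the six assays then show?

Stalled polymerases leave short TAR RNAs that only the initiation assay detects. Those that escape pass through the 5' elongated region, Nef and the poly(A) site, so these three counts should be similar. Multiply spliced RNA is only a subset of finished transcripts. Read-through depends on upstream host promoters and should be a small part of the total.

Most proviruses in donors treated this late are defective, so could lost primer sites fake the stall? They would have to remove the elongated target from the great majority of transcribing proviruses while sparing TAR. The two sites lie close together at the 5' end, and most large deletions fall further downstream. Hypermutation affects only a minority of proviruses. I would allow roughly twofold unevenness among the longer targets, and more loss for spliced RNA, which needs distant exons intact. That could tilt the lower part of the profile, but would not create or hide a steep first step.

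My prediction is one large drop followed by a near plateau. Initiated transcripts will be far the most abundant, with elongated over initiated at roughly 0.1 if nine in ten polymerases stall. Elongated, Nef and polyadenylated transcripts will be broadly level, with ratios near one. Multiply spliced RNA will sit lower without implying a splicing block, and read-through will be well below initiated.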